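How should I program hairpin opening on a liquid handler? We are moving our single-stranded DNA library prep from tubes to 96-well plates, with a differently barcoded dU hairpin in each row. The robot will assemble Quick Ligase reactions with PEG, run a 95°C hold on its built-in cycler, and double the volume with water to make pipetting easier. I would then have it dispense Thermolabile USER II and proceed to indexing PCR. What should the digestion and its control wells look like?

Plan for a purification before the digest, and make ligated product your control. Dispensing USER II into a heated, twofold-diluted Quick Ligase/PEG reaction opens only about a tenth of that product, and a robot makes the same mixture you would by hand. A well of free adapter in fresh ligation buffer would be cut almost completely while your libraries stayed mostly closed. What blocks the reaction has not been established.

Before writing the final program, do this:

1. Have the robot ligate an oligonucleotide of defined length, including the 95°C hold. If you are still ordering adapters, put the dU in the stem, where free adapter cuts more completely than in the loop.
2. Divide the material among direct digestion, direct digestion supplemented to 1× CutSmart, and purification followed by digestion.
3. For purification, dilute 10 µL of ligation with 40 µL of water, process it on an RNA Clean & Concentrator column, and recover it in 10 µL.
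4. Build that digest from 5 µL of eluate, 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL). Hold the digests at 37°C for 15 minutes.
5. Give every condition an enzyme-free twin with identical handling, and load the pairs equally on a denaturing gel.
6. From the intact ligated bands, calculate the fraction cut as 1 − (signal with enzyme / signal without).

Purification followed by CutSmart digestion gives around 85% cleavage. Column loss is around 10% for picomole quantities of a product about 100 nt long, so measure it yourself for trace inputs. Start with the complete procedure before substituting a more robot-friendly cleanup, because it removes ligase and PEG and replaces the buffer all at once.

If either direct condition cuts well, automate that one. If neither does, program a pause for the columns and resume with the CutSmart digest.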